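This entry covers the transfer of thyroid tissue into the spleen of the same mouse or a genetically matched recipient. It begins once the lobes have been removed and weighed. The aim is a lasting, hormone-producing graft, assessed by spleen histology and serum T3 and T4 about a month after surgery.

1. Stop trimming at about 0.7 mm, because larger pieces can cause bleeding.
2. Resist mincing further to prevent hypoxia. Perfusion resumes in roughly two days, and 0.2 mm fragments are liable to be lost, probably through cutting injury.
3. Deliver the pieces with a 20G needle. They compress enough to pass its slightly narrower channel.
4. If bleeding occurs, drop to 0.5 mm and 23G, since that size also survives.
5. Confirm follicle survival locally using equal masses of different sizes, because evidence is sparse and laboratories report mixed outcomes.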